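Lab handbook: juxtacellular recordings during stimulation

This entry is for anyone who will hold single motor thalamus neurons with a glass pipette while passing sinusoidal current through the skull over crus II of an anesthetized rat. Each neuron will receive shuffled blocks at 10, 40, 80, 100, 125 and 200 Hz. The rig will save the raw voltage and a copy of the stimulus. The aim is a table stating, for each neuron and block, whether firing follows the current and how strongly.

Three of these blocks lie at 80–125 Hz, where entrainment in this preparation is near its maximum and responsive neurons commonly fire at two opposite points in the cycle. The ordinary phase-locking value averages those points against each other, so a tightly locked neuron can score almost zero. Good isolation with a pipette does nothing to prevent this cancellation.

1. Remove the artifact before detecting spikes. Subtracting a moving 40-cycle average is a workable way to do so. A notch at the stimulus frequency leaves the harmonics in the trace.

2. Convert the N spike times in each block to stimulus phases θ and plot their histogram, so that you can see the shape you are summarizing.

3. Calculate both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| in every block. This is the essential step. Doubling turns a 180° separation into a full turn, so opposite peaks reinforce each other. PLV1 is still needed for the single peaks that dominate at low frequencies and above about 150 Hz.

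4. Count the neuron as responsive in that block if the larger score exceeds 4.2/√N. This working cutoff is conservative, at twice the approximate 99th-percentile chance level of either score.

5. If PLV1 passes and is larger, enter it as the locking strength. A passing PLV2 alongside it does not indicate two peaks, since one sharp peak raises both numbers.

6. If PLV2 passes and is larger, examine spike waveforms and leftover artifact across the cycle, because false detections or missed spikes can imitate two peaks. If the trace is clean, enter PLV2 and label the response bimodal. Otherwise, repair the artifact removal and score the block again.

7. If neither passes, enter "no entrainment detected" with the spike count, since N sets how weak a response you could have found.

File both scores, N and the histogram with every row of the table.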